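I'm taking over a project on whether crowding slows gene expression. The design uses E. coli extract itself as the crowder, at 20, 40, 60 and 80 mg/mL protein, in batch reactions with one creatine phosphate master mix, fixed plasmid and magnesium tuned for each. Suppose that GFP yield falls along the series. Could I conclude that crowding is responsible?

This looks like a single variable, but each step also changes the ratio of extract to everything in the master mix. A curve drawn that way can show a recipe drifting off its optimum as easily as a physical limit.

Here the nucleoside triphosphates (NTPs) drift, by a mechanism that remains uncertain. The standard dose alone can leave the densest tube with roughly a fifth of the normal yield, so I'd overstate any limit set by crowding.

Since the preferred NTP level rises with extract, each point needs its own titration. I'll use one, two and three times the standard dose, go higher if yield is still improving, and then retune magnesium. Doubling or tripling should restore much of the output at 80 mg/mL, while possibly inhibiting at 20, so one raised dose throughout won't do. I'll compare the points at their best NTP levels, remembering that a remaining decline wouldn't prove crowding and a rescue wouldn't exclude it, since extra NTPs might offset its effects.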